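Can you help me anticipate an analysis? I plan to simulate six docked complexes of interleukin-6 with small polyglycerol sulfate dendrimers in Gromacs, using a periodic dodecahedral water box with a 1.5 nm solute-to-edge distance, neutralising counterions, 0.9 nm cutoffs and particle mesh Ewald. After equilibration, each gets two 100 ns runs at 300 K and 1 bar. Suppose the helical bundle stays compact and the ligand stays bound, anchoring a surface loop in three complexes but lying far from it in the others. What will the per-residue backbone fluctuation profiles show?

A backbone fluctuation profile measures how far each residue moves around its average position after overall translation and rotation have been fitted away. Residues held by helical hydrogen bonds and core packing move little, while termini and exposed loops move more. A bound ligand mainly lowers the fluctuations of the flexible segments it holds, here through salt bridges and hydrogen bonds from its sulfates to lysines and arginines.

Because the box is periodic, it is worth considering whether the protein could be restrained by its own image. A 1.5 nm margin initially puts copies at least 3 nm apart, more than three times the cutoff, and a dodecahedron accommodates tumbling well. The solute would have to extend by roughly 2 nm to come within direct range, which is unlikely with a compact bundle and a bound ligand. Ewald electrostatics do couple the images, but weakly across that much water, so this should not reshape the profiles.

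Expect all six profiles to share the same overall pattern. The four main helices will form low, flat stretches, at roughly 0.05 to 0.1 nm. Peaks of roughly 0.15 to 0.4 nm will mark the connecting loops, particularly the long AB and CD connections, and the termini may be higher still, especially if the flexible N-terminal segment is included.

The main difference will be at the anchored loop. In the three complexes where the ligand holds it, its peak should be lower, while in the other three it should remain mobile, much as expected for the free protein. The helical core should look nearly the same in both groups. Loop peak heights will vary somewhat between the duplicate 100 ns runs, so fit on the helical backbone and compare the reduction with that spread. The expected picture is local damping of the contacted loop on an otherwise unchanged fold.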